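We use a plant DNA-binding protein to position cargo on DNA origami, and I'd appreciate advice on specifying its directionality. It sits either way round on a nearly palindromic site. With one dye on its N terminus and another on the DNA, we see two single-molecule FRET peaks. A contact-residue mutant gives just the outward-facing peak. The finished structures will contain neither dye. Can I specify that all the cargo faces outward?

A FRET histogram reports the populations of labeled molecules, and a dye can destabilize one orientation even from a terminus. Your wild type might withstand that penalty and show both peaks, while a weak mutation then appears decisive. Most of your unlabeled mutant could still face inward.

First, model both dyes in each orientation and find sites clear of the contacts and mutation. Next, establish a readout that needs no dye, such as NMR if the orientations give distinct, quantifiable signals.

Then do the deciding experiment, which is to measure the mutant complex with and without its dyes in that assay. Include both wild-type versions if possible, although they cannot replace the mutant pair, because the two effects may interact.

For each inward fraction f, calculate f/(1−f). The ratio of these odds with and without dyes is the labeling bias. The ratio for unlabeled mutant against unlabeled wild type is the mutation's contribution.

Put the dye-free mutant's fraction in your specification, and leave directionality unresolved until you have it.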